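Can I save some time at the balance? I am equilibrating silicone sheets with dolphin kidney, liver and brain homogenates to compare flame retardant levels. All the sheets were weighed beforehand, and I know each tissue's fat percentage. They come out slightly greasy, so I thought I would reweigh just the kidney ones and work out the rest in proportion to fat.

Reweigh them all. Lipid uptake varies twofold or more among organs without following fat percentage. Brain is fattier than kidney, yet tends to add half as much weight (roughly 0.3% against 0.6%), so your scaling could rank them backwards. That pattern is thinly documented, so check it with replicates.

Wipe, water-rinse, dry and weigh each sheet. Remove the lipid's contribution with C = A/[m(1 + Kf)], where C is polymer concentration, A is blank-corrected analyte, m is initial mass, f is that sheet's fractional gain, and K is the lipid/silicone partition coefficient (about 23 if unavailable).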